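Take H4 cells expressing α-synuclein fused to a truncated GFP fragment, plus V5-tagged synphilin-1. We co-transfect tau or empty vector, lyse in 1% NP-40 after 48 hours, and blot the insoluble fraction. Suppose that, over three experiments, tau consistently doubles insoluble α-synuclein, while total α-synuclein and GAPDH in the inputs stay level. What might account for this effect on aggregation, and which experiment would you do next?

Because total α-synuclein stays level, we are seeing redistribution into the insoluble fraction. Could the GFP fragment be responsible? It helps make this construct aggregate, but it is identical in both arms, so the doubling is attributable to tau. Tag dependence would mainly matter when extending the finding to native α-synuclein. Tau could bind α-synuclein and promote its assembly, or act indirectly by altering microtubule transport or aggregate clearance. Binding is the simplest explanation, and predicts that the proteins will be recovered together. We therefore favour co-assembly, and would next perform reciprocal co-immunoprecipitation with IgG controls, while probing the insoluble fraction for tau.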